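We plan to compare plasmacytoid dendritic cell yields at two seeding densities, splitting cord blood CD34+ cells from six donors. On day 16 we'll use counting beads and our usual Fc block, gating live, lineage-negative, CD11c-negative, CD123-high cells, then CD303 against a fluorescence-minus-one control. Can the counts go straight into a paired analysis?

Your counts rest on a control that leaves out a whole reagent, which lets nonspecific binding masquerade as recognition. To inflate a yield, though, falsely stained cells must enter the counted gate. In these cultures the troublesome cells are CD123-intermediate. They can bind CD303 antibody despite conventional blocking, probably through CD64, and assessing them calls for human IgG plus a commercial Fc blocker.

Your CD123-high gate has already excluded them. The cells you retain really express CD303, and keep their staining under that combined block.

Go ahead as planned. Convert the bead-corrected counts to yield per input progenitor, compare densities within each donor, and report the paired effect with its confidence interval, treating the six donors as your replicates.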